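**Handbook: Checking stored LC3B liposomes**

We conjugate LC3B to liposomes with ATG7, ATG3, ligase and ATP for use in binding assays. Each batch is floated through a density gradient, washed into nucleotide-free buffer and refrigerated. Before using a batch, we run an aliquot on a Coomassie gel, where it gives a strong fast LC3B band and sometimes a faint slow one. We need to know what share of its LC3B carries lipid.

1. **Confirm that the aliquot comes from the finished stock.** In unfractionated reactions, soluble AMPylated LC3B made by ATG7 can co-migrate with LC3B-II, which calls for pelleting and a no-ATG3 control. Flotation and washing have already removed soluble LC3B and ATP here, so the ordinary band shift is valid.
2. **Load it directly in sample buffer.** Another separation would only cost material.
3. **Measure both bands within the linear range.** Saturation would understate the stronger band.
4. **Report 100 × fast / (fast + slow).** The fast band represents lipidated protein.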